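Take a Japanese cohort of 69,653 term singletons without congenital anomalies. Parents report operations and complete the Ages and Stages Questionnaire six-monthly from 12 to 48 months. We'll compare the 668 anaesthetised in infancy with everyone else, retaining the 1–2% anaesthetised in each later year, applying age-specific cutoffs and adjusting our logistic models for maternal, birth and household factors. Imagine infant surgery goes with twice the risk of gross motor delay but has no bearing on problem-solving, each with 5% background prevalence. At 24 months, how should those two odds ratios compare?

We first consider whether later anaesthesia could produce an association that we would wrongly assign to infancy. At 24 months, only operations in the second year can have contributed. These affect 1–2% of the comparison group, so even if they doubled risk, its prevalence would move only from 5% to about 5.1%. Repeat operations may be commoner among the 668, but even if one in ten had one that doubled risk, this alone would give a risk ratio of only about 1.1. We can therefore retain these children without materially changing the comparison.

For gross motor delay, doubling the risk takes us from 5% to 10%, or about 67 exposed children, and the odds ratio is (0.10/0.90)/(0.05/0.95). For problem-solving, both groups stay at 5%, giving about 33 exposed cases. These counts imply rough 95% intervals of 1.6–2.7 and 0.7–1.4, respectively. We thus expect a clearly raised odds ratio of about 2.1 for gross motor delay, against about 1.0 for problem-solving.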